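Can you recognise a molecule by its size? Pharmacologists are tempted to when an oligonucleotide drug bearing a fatty tail emerges from a sizing column alongside albumin, plasma's most plentiful protein. Albumin seems the obvious carrier. Yet the peak can persist in plasma without it, perhaps because rarer proteins of comparable bulk grip the drug. A size window admits everything that fits, and the familiar occupant tends to get all the credit.

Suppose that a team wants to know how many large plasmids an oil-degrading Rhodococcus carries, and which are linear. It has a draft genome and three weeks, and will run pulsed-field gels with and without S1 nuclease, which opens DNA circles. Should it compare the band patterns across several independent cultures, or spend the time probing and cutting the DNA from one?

A gel band is another size window, and its obvious occupant, when it appears in both lanes, is one linear plasmid. However, a circle of similar length can stay in the loading well until S1 releases it into that very band. Whether this strain has such a pair is unknown, but if so, every replicate would repeat the undercount.

The second route is better, because matching bands set only a lower limit. Whereas a pharmacologist would remove candidate proteins, this team can distinguish molecules by sequence. It should blot both lanes, wells and all, and apply a probe unique to each candidate plasmid. A retained circle should light up the untreated well and the treated band. Since certain circles migrate without help, the team should also cut each plasmid once, far from its apparent ends, expecting two shorter pieces from a linear molecule and one full-length piece from a circle.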